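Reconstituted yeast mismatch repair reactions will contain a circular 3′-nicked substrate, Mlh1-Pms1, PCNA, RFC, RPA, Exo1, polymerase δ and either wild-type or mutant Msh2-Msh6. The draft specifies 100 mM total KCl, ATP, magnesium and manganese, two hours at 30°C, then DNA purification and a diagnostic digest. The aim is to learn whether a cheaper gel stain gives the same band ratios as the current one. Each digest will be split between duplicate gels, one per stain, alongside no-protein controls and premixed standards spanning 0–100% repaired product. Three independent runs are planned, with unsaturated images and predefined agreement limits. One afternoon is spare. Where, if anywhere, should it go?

Each digest is split between the two stains, so whatever happens in the repair reaction is shared by both measurements. That removes most of the reasons to worry about the biochemistry. Manganese can stimulate Mlh1-Pms1 nicking, salt affects how strongly the reaction depends on a mismatch, and the mutant may repair well or hardly at all. These would matter for a claim about mechanism, but here they only change which mixture of DNA reaches both gels. An incomplete diagnostic digest is likewise common to the two halves.

A more relevant risk is that the reactions all give similar, low product fractions, leaving little range over which to compare stains. The premixed standards already cover 0–100%, so the comparison does not depend on efficient repair. They also provide known ratios, which will reveal whether the cheaper dye is nonlinear, underreports the smaller fragments or misses a faint product band. The no-protein controls show the background at the product positions, and the real digests test performance amid any smear that excision produces.

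Carry-over of protein, salt or metal could disturb migration or fluorescence, but the DNA is purified first and both gels receive the same material. Using separate gels introduces some variation in loading and staining. Ratios within a lane largely cancel loading differences, and three independent runs with standards will help distinguish a consistent stain bias from one poor gel. Saturation, which could compress the ratios and create false agreement, is explicitly excluded. The agreement limits are set in advance, so a marginal result cannot be talked into a pass.

An afternoon spent optimising salt or metal might improve repair, but it would not alter the choice of stain, and a pilot gel would duplicate the first run. Leave the afternoon free and carry out the comparison as drafted, adopting the cheaper stain if it meets the agreed limits.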